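Dear colleague,

An electrophysiologist would naturally assume that a tagged channel which reaches the cell surface is working. Human TRPM2 with three HA tags on its tail arrives normally, yet hardly opens in response to peroxide, probably because the tags upset an adjacent domain. With a single tag, it works much better.

Microscopists meet the opposite problem, an added behaviour. The fluorescent protein mNeonGreen collects into specks in worm nerve cells, probably as aggregates, and could make a protein fused to it seem clustered. Both fields risk attributing to a molecule what depends on its label, which brings me to your plan.

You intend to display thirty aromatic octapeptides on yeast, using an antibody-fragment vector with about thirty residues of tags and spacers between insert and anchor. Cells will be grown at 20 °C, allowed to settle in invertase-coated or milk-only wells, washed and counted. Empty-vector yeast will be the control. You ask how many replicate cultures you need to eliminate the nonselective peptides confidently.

Your peptides, like the channel, sit directly beside a run of tags, and adhesion to milk could be their version of false specks. On phage, an aromatic peptide with a long tagged linker can bind blocked wells despite being selective on a short one. That finding is unexplained and narrowly based, so for yeast I only suspect it. If it applies, replication would just make you surer of a wrong rejection. And whereas mNeonGreen betrays itself when expressed alone, this effect needs both partners, so your empty vector could look faultless.

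Before fixing the replicate number, rebuild a few high-background candidates with about three alanines between peptide and anchor. Compare long and short versions on both kinds of well, matching cell numbers and display levels and including both empty vectors. A linker effect should appear as lower milk binding with invertase binding preserved. If you see that, move all thirty to the short spacer, estimate your replicates from the variation there, and eliminate no peptide until it has been tested in that form.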